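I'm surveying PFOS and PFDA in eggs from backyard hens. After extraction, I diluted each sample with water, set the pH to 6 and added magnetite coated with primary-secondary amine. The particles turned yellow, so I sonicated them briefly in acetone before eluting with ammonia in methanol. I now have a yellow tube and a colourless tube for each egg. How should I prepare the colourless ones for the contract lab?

Plan to submit the yellow acetone tubes instead, using polypropylene with no fluoropolymer liners. Unlike a weak anion-exchange cartridge, this sorbent can surrender long-chain PFAS to acetone in about 30 seconds without ammonia. Your colourless tubes probably contain only what was left behind, so contaminated eggs could appear clean. Tell the lab to expect pigment and fat.

The evidence is limited and comes from milk, so keep both sets. First process a blank and spiked and unspiked egg, add labelled standards after elution, and measure both fractions to confirm where your analytes go.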